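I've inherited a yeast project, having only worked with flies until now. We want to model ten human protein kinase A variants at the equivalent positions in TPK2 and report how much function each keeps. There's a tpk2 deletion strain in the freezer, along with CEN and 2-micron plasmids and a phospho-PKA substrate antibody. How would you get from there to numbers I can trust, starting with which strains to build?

I'd build a tpk1 tpk2 tpk3 triple deletion kept alive by wild-type TPK2 on a URA3 CEN plasmid. Any one of the three kinases supports growth, so Tpk1 and Tpk3 would mask your variants in the freezer strain. Check its markers and deletion, introduce the plasmid, then delete TPK1 and TPK3 with different drug cassettes, confirming each by PCR.

Align human and yeast proteins to check that each residue is conserved. Where it differs, you also need the human reference residue as a control. Make the variants on a LEU2 CEN plasmid with about 500 to 1,000 bp of native promoter and a small tag, checking that tagged wild type rescues normally. Include wild type, empty vector and a kinase-dead catalytic lysine mutant. Save the 2-micron plasmids for testing apparent nulls, since overexpression hides partial defects.

Spot tenfold dilutions of three independent transformants on 1 g/L 5-FOA, which selects cells that have lost the URA3 plasmid, and score after three days at 30°C. Vector and kinase-dead should fail. Measure the survivors' doubling times on three separate days, and freeze them promptly, because weak PKA strains pick up suppressors.

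Growth saturates well below full activity, so use the antibody for finer numbers. Sample glucose-starved cells before and about two and five minutes after adding 2% glucose, quenching directly in TCA because washing alters signaling. Quantify the responsive bands against total protein within the linear range, and blot the tag to identify unstable variants.

To put nonviable variants on the same scale, use a tpk2 tpk3 deletion carrying analog-sensitive Tpk1 (M164G), which you can inhibit with a few micromolar 1NM-PP1 shortly before the assay. Set kinase-dead to 0% and wild type to 100%, and report confidence intervals.

If any variants might be activating, add iodine staining for glycogen and a heat shock test. Overactive strains stain pale and survive poorly, even when their growth looks normal.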